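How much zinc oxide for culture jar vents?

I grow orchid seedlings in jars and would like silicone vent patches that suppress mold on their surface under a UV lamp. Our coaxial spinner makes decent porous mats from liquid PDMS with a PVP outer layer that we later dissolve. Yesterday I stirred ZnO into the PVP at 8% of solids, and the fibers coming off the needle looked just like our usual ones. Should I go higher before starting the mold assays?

Best answer: Change when you add the ZnO before changing how much. With particles in the PVP around liquid silicone, your vent can become a seal once it is cured and washed. Yesterday's fibers look normal because the PVP is still holding them up. You could lose all but about 1 wt% ZnO in the wash and still lose the pores. Poor crosslinking and mixing between layers are possible causes, but that is unsettled.

Build the porous mat first. Spin without particles onto mesh held at 100 °C, leave it at that temperature for 24 hours, and strip the PVP with three ethanol rinses. Keep several plain mats for comparison, because supposedly identical ones can breathe quite differently.

Next, weigh out ZnO equal to 4–14% of the mat's mass, excluding the mesh, and disperse it in isopropanol at 0.1–0.35 mg/mL. Divide mass by concentration to get the volume. For a 30 mg patch at 12%, that means 3.6 mg in 18 mL at 0.2 mg/mL. Don't be generous, as clumping is likely from about 22% upward. Submerge the patch on its mesh, give it two hours of 365 nm light at 5 mW/cm², then rinse and dry it.

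Now look for merged fibers and measure flow at a fixed pressure. Do the same with yesterday's batch after curing and washing it. Masks pass roughly 80–180 L/(m²·s) at 100 Pa, though your jars need their own target. Even an airtight patch can be antimicrobial, so the mold assay won't warn you.

Finally, use the smallest dose that works adequately against a plain patch under the same lamp. Expect roughly 3–7 wt% to stay attached, with the low end possibly inactive and the high end less predictable in airflow. Activity against your mold needs testing. So does particle capture, especially as alcohol removes the static charge that helps filtration.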